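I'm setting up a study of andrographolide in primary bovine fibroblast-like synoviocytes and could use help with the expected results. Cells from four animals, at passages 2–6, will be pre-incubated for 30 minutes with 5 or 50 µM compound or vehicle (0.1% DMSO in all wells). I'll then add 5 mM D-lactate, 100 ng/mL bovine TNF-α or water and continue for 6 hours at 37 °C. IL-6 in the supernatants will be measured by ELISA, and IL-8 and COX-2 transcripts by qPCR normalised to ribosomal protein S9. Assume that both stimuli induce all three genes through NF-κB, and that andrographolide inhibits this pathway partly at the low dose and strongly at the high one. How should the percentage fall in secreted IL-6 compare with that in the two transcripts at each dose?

The ELISA measures IL-6 accumulated over six hours, whereas qPCR captures the transcripts present at the end. That could make the protein fall much less if a large amount were secreted before inhibition began. Here, though, andrographolide is added 30 minutes before the stimulus, and fibroblasts make IL-6 on demand with little stored. Essentially all the induced protein is therefore made with the inhibitor present, and the timing should create no large gap.

On your assumptions, secreted IL-6 should fall by broadly the same percentage as the IL-8 and COX-2 transcripts: partly at 5 µM and strongly at 50 µM, with either D-lactate or TNF-α. The figures won't be identical, because the genes differ in NF-κB sensitivity and mRNA turnover, but nothing given predicts a consistent ranking.

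Calculate inhibition of the induced response by subtracting the water-plus-vehicle baseline for each readout, using linear expression values for the qPCR. Do this within each animal, then summarise across the four.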